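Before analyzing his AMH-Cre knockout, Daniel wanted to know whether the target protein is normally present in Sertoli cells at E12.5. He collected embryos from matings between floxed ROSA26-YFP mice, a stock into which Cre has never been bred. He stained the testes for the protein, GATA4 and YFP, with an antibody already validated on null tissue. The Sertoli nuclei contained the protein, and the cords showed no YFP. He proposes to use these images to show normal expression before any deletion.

Daniel can use the images as proposed. An E12.5 baseline becomes doubtful when the embryos carry AMH-Cre. Although usually cited as acting at E14–15, that driver can activate a reporter in essentially all Sertoli cells by E12.5, with protein loss following about a day later. Labs report differing timings, so anyone dating its onset needs to check their own colony, including stages before E12.5.

These embryos, however, come from a stock with no Cre. Nothing is present to excise the floxed gene or the reporter's stop cassette, whatever the driver's schedule may be. The absence of YFP is expected, and the staining represents the unrecombined allele. Earlier litters would add nothing to his question.

He should finish in the ordinary way by identifying Sertoli cells from GATA4 and their position within cords, scoring the fraction containing the protein in each embryo, and showing a representative section. The legend should give the stage and genotype and state that the protein is present in Sertoli cells at E12.5.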